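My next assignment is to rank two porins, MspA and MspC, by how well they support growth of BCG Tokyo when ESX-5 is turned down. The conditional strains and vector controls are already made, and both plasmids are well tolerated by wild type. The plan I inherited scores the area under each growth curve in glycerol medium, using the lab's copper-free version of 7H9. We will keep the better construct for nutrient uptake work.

That recipe still contains zinc, which alone can delay an ESX-5 knockdown carrying a porin. My ranking could therefore reflect metal sensitivity as much as rescue. Healthy wild type is no assurance, because the conditional background can suffer even unrepressed.

I will score every strain in base with neither zinc nor copper added, retaining iron if growth needs it. The evidence comes from MspA in one M. tuberculosis strain, so I will test each metal separately at its 7H9 concentration and watch for unrepressed porin cultures falling behind their vector controls.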